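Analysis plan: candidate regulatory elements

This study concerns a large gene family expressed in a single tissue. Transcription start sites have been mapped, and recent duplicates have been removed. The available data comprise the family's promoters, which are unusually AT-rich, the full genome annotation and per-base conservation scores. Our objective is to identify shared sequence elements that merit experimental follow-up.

Discovery will run twice with identical settings, using first a local background and then one built from all the species' promoters. A composition-matched model alone can conceal real AT-rich motifs by making them look ordinary. Because either background may miss motifs, candidates will be pooled.

Composition will be controlled afterwards. We will prioritize motifs that exceed their counts in dinucleotide-preserving shuffles, concentrate near start sites and are more conserved than other promoter bases, correcting for motif number. Since evidence for this strategy is limited, recovery of any established motifs will serve as a check.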